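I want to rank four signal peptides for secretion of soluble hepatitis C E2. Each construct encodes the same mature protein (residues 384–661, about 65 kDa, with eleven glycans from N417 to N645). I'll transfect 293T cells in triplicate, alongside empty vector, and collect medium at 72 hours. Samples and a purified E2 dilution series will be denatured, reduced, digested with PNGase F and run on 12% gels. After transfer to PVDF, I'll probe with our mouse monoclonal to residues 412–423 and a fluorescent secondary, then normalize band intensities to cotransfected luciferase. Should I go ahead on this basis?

PNGase F should collapse the glycoform smear into one band near 31 kDa, but it also converts every asparagine it deglycosylates into aspartate. My antibody recognizes residues 412–423, which include the glycosylation sites N417 and N423. I would therefore be putting up to two new negative charges into the epitope just before probing it. Some antibodies to this stretch may tolerate that, or even bind better without the sugars, and I don't know whether mine does.

Digesting the purified standard corrects for a modest, uniform loss of affinity, but cannot rescue a signal that disappears. There is also a subtler risk. Molecules that were never glycosylated at those sites keep their asparagines, so a selective antibody could mostly report that minority. If the signal peptides affect occupancy near the N terminus, I could end up ranking underglycosylation instead of secretion.

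Simply dropping the digestion has a cost, since glycosylated E2 runs close to albumin, and any serum in the medium could distort the band. PNGase F itself runs near deglycosylated E2, but the digested empty-vector lane will reveal any cross-reaction. SDS and reductant should do no harm to a short linear epitope. Luciferase competes a little for expression capacity, but it is present at the same dose throughout and remains a reasonable correction for transfection.

Before committing the samples, I'll run one blot of the purified E2 dilution series, digested and mock-digested side by side, and compare signal integrated over each whole band. If the fully shifted protein gives comparable or stronger signal, I'll proceed as planned. If it drops substantially, I'll omit PNGase F and quantify glycosylated E2 against standards diluted in empty-vector medium.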